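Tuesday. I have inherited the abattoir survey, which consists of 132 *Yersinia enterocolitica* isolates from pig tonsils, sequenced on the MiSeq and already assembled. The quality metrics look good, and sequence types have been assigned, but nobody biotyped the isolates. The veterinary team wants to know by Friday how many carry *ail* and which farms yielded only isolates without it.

My habit would be to run ABRicate with VFDB at 80% identity and 60% coverage and count the blanks as negatives. But that search can miss *ail* in every *Y. enterocolitica* genome that has it. The output would look healthy, since other virulence genes still appear, and even a *Y. pseudotuberculosis* control would show *ail*. I could clear every farm by mistake.

What I need most, then, is a known carrier of this very species. I'll download a well-characterised, *ail*-positive biotype 4 genome and screen it with exactly my settings. If it comes back blank, my own blanks mean nothing.

I'll also look up which species supplied the *ail* entry in our installation. A reference too divergent to pass the cutoff is the probable explanation, and good assemblies wouldn't fix that. The cause hasn't been tested directly, and the evidence covers only one database version and pair of thresholds. Our copy may be adequate if it has a same-species reference and passes the controls.

Next I'll annotate everything with Bakta, including the carrier and a known *ail*-negative biotype 1A genome, because annotation can recover what the screen misses. OmpX and its relatives can get similar labels, so I'll extract the candidates and align them to *Y. enterocolitica ail*. I'll put the cutoffs where they separate known carriers from non-carriers. Just lowering them could let the relatives in.

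Then I'll compare the calls with sequence types and other markers. Biotypes 2–5 typically have *ail*, *ystA* and the virulence plasmid, although the plasmid can be lost in culture. Biotype 1A typically has *ystB* instead. Anything with *ystA* or plasmid genes but no *ail* gets a second look.

If Friday comes first, I'll report carriage as undetermined. Otherwise the team gets confirmed counts, methods, database version, thresholds and control results, with a reminder that *ail* alone establishes neither biotype nor harmlessness.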